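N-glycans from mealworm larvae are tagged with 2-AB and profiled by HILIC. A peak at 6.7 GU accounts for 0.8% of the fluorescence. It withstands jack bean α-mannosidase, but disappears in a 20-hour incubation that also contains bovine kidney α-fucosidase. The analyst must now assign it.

**1. The usual call is "fucosylated." What is wrong with it?**

Up to about 0.2% β-N-acetylglucosaminidase can accompany this fucosidase. Overnight, it may uncap fucose-free, GlcNAc-terminated glycans, which mannosidase then degrades.

**2. Which two checks must come first?**

Treat a separate aliquot with glucosaminidase, where a shift to roughly 6.2 GU reveals terminal GlcNAc. Then establish by mass whether the original glycan carries fucose (146.06 Da), extra GlcNAc (203.08 Da) or both.

**3. Would finding no fucose prove contamination?**

It would only suggest it. Confirm by digesting a GlcNAc-capped, non-fucosylated standard with that lot under matching conditions.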